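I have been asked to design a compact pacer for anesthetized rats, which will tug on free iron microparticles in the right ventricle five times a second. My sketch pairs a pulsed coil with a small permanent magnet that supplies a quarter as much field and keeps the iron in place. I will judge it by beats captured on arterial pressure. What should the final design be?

My permanent magnet would act like a holding current, and a quarter-strength holding current nearly abolishes capture in rats at this rate.

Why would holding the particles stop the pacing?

Enough particles remain, but the cause is unresolved. They may need to loosen and strike again, or the tissue may need unloading.

I can check my hybrid by removing the magnet mid-run without reinjecting, though fading makes only an improvement conclusive. I will build the coil alone, with a low-coercivity core and square pulses, 40 ms on and 160 ms off, accepting washout and seconds of pacing.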